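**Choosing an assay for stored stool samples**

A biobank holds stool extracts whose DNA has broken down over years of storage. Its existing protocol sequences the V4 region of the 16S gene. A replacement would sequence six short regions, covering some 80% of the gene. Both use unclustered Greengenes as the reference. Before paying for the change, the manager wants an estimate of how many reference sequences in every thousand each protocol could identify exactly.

Reasonable planning values are 200 for V4 and 400 for six regions, even without sequencing errors. Scaling by gene coverage predicts far too many, because references commonly have a close relative that differs only at unsequenced positions. Combining regions removes many rivals, but uniqueness requires removing them all.

These values derive from a single database and panel and should be confirmed locally. For each protocol, predict the reads from every distinct reference, omit primers, and pool references whose reads all match. Amplified singletons divided by total references gives the identifiable fraction.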